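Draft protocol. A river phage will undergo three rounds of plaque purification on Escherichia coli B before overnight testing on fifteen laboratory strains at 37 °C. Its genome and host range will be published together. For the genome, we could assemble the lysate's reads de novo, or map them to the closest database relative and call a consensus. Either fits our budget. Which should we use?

Comments. One option surveys what a sample contains, while the other describes how it resembles something expected. Where purity has only been assumed, the second kind of analysis can appear to confirm it, because anything unrelated is dropped from view.

Mapping would set aside a second phage's reads and still return a tidy genome. The plates would meanwhile register both phages, so that genome could be published with hosts it cannot infect.

Use de novo assembly. Unrelated phages can remain together after three purification rounds, although the cause is unsettled, and the host range is the stock's until purity has been tested separately.

1. Assemble reads from the lysate actually plated. Examine each well-covered contig, and check for mixed bases, since close relatives can collapse together.
2. Measure many intact particles by electron microscopy, including whole tails, and look for distinct groups.
3. If two types appear, match them provisionally to genomes by comparing tail and tape measure gene length ratios.
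4. Confirm plaques on each host by genome-specific PCR, with an uninfected lawn control, before assigning that host to a genome.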